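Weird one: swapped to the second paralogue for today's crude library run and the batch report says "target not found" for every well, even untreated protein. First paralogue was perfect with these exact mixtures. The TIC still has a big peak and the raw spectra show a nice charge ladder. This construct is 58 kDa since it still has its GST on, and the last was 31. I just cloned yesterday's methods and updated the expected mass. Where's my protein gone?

Your protein is almost certainly there, but outside the deconvolution output range you cloned. Updating the expected mass usually doesn't move that window, so the software is probably still reconstructing masses around 31 kDa.

Open the untreated well and deconvolute over roughly 20 to 130 kDa. Make sure the input m/z range covers the whole ladder, any charge limit reaches about 90, and the retention window covers today's TIC peak, since the fusion may elute elsewhere. Once you see the mass, narrow the output to about 50 to 66 kDa and reprocess the batch. You shouldn't need to reinject anything.

If you get a peak near 58 kDa but still no match, check the expected mass and tolerance. The calculation needs the average mass of the whole construct, including linker. Loss of the initiator methionine takes off 131 Da, and glutathionylation adds 305 Da. Use the measured untreated mass as your reference once you can account for it. If the main species is near 26 or 32 kDa, you have free GST or cleaved protein, which a gel will confirm.

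When the hits come through, remember that GST has reactive cysteines of its own. Check them against GST alone or the cleaved paralogue before reading anything into selectivity.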